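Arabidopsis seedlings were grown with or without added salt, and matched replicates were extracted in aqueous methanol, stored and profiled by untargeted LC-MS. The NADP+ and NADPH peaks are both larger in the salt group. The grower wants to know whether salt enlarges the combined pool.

Each peak equals amount × surviving fraction × detector response. For each form, therefore:

Observed ratio = true ratio × survival ratio × response ratio.

These cofactors degrade and interconvert in generic extracts, and salt treatment may change both survival and ion suppression. The last two factors can thus reverse the direction, and replication cannot average them away.

Check whether precursors and pentose phosphate intermediates agree. Then control survival by extracting fresh seedlings in cold acidic solvent, neutralizing promptly and verifying spike recovery in both groups. Control response with calibrated, same-day targeted LC-MS and labeled standards. Compare the summed moles.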